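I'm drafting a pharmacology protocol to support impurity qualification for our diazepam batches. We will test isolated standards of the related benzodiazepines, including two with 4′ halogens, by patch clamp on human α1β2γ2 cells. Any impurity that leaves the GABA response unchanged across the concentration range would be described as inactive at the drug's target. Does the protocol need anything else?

Add a 3000 nM flumazenil arm for every impurity that appears inactive. Certain 4′-halogenated benzodiazepines leave α1β2γ2 currents essentially untouched by themselves but suppress them alongside flumazenil, so your draft could pass an active impurity. Specify complete 0.96–3000 nM curves with and without the antagonist, matched vehicles, and four independent experiments at minimum. Judge suppression against GABA plus flumazenil. In the dossier, describe a verified decrease as inhibition in the presence of flumazenil, and require two flat curves before signing off "no detectable modulation under the conditions tested".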